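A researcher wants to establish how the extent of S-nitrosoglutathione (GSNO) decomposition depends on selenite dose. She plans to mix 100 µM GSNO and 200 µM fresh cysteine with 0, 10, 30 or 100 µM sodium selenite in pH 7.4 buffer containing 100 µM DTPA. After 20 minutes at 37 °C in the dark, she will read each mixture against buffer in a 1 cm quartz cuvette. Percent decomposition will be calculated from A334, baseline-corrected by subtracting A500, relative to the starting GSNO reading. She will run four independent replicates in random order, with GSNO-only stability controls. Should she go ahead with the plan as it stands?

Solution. Start with the signal available. GSNO has an absorption coefficient near 900 per molar per centimetre at 334 nm, so 100 µM gives about 0.09 absorbance units. Ten percent decomposition is therefore a change of only 0.009, and anything else contributing a few hundredths would seriously distort the result.

Trace metals and light are unlikely to do so, given the DTPA, darkness and stability controls. Cysteine will accept the nitroso group from GSNO, but S-nitrosocysteine absorbs similarly, and the zero-selenite mixture captures its background decay. The measurement really follows total nitrosothiol, which is acceptable here. Selenite itself absorbs negligibly at 334 nm.

Its reduction product is another matter. Roughly four thiols reduce one selenite to elemental selenium, so 200 µM cysteine could generate up to 50 µM, or about 4 µg/mL, of red colloid. With an effective coefficient of the order of a thousand or more per molar per centimetre in the near ultraviolet, that could contribute 0.05 or above. Even partial conversion would rival the loss being measured, without necessarily looking cloudy. Colloidal selenium absorbs and scatters much more at 334 than at 500 nm, so the subtraction removes only part of it. The remainder varies with selenite dose and could flatten or reverse the curve, identically in every replicate. Blanks lacking GSNO would not reliably correct this, because GSNO reacts with the reduced selenium intermediates and changes how much colloid forms.

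She should therefore change the readout before proceeding. The exact bias is uncertain, but the risk of a misleading curve is high. She should keep the incubations and measure remaining nitrosothiol by the Saville–Griess assay, diluting about tenfold and taking the difference with and without mercuric ions. Intact starting material then gives roughly 0.4 to 0.5 at 540 nm, where the diluted colloid contributes very little. Her one precaution should be to confirm recovery of GSNO spiked into the acidified, highest-selenite mixture.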